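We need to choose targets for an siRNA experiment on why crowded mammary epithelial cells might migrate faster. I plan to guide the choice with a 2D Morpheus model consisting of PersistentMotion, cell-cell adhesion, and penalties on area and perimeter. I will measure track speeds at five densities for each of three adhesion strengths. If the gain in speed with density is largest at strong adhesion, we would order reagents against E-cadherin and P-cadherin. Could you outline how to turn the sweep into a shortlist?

Repeat the full density series at each adhesion strength with ConnectivityConstraint added, before you rank any targets. In 2D Morpheus, PersistentMotion gives a rise in speed with density without that constraint and a decline with it. Your planned sweep could send you after cadherins to explain an effect that one software setting reverses.

Hold every other parameter fixed, and verify that solitary cells still move under the constraint. In both versions, exclude equilibration, measure speed across 50 Monte Carlo steps and plot it against density for each adhesion strength. Do the second sweep even if the first produces convincing streams of cells, because models with the wrong density dependence also form streams. Compare persistence with your cultures as well as speed.

If a speed-up survives and is still greatest at strong adhesion, keep it and shortlist the cadherins. If it survives regardless of adhesion, look at other explanations, such as neighbour alignment. If it vanishes, record it as dependent on the connectivity setting and order no reagents on its strength.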